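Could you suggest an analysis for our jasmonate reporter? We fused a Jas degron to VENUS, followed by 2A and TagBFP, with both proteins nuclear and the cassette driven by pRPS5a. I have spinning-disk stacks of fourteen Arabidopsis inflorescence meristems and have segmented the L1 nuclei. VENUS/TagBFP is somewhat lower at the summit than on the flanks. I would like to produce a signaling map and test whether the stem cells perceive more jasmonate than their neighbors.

First find out what your cassette does when jasmonate cannot degrade it. In this tissue, pRPS5a-driven VENUS-2A-TagBFP gives a lower ratio at the center even with no degron. The cause is unknown, and your choice of degron and microscope gives no reason to expect an exemption. Testing summit against flank directly could credit jasmonate with a dip that belongs to the reporter.

1. Make nondegradable lines with your promoter, fluorophores, linker and nuclear targeting. A jasmonate-insensitive degron is the closest match, but such constructs can be silenced, so make a degron-free version too. Confirm meristem expression in the generation you will image.

2. Image sensor and control with identical spinning-disk settings. Calculate R = VENUS/TagBFP for each L1 nucleus. Align the meristems by primordium position and by center, preferably using a CLV3 marker.

3. Divide each control meristem's ratios by its peripheral median, then average matching positions across plants, in bins small enough to resolve the stem cells. Show this baseline, B(x), beside the sensor map.

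4. Calculate R′ = R/B(x) and map signaling as C − R′, using one constant above all ratios, such as 3. Describe this correction as reasoned but unvalidated, since it assumes the same multiplicative bias in both lines.

5. For your test, take each plant's center/periphery ratio of uncorrected R. Divide the sensor mean by the control mean, and bootstrap plants from both lines for a confidence interval. Claim higher central signaling only if this quotient is convincingly below one.

6. Confirm that jasmonate treatment lowers R in the sensor and leaves the control unchanged. Seek independent evidence too, remembering that degradation reflects receptors as well as hormone.

Your dip may contain both real signal and artifact. Until the control is ready, report it and leave its meaning open.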